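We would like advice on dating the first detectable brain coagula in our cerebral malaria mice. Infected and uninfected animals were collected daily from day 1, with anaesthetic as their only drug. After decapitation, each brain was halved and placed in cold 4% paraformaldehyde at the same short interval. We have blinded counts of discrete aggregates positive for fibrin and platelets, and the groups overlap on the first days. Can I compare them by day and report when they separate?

Yes, go ahead with that comparison. Histology tends to date onset late when animals are heparinised and their vessels flushed, because early, loose coagula are probably lost. Your brains went straight into fixative with their blood in place, so that source of delay is absent.

1. Apply one counting threshold, set from the uninfected brains. Their matching delay to fixation accounts for clotting after death.
2. Express counts per area examined and average across sections to obtain one value per mouse, using the same regions throughout.
3. Compare infected and uninfected mice on each day, adjusting for the number of comparisons. Plot individual animals and give the differences with confidence intervals.
4. Report the earliest day with a clear excess as the first detectable coagula, and state that sampling was daily.

Your early overlap suggests that collection began soon enough. Look at the confidence interval for the day before separation, since small groups can leave a modest rise unresolved, and say so if it is wide. The counts you already have are suitable for this analysis.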